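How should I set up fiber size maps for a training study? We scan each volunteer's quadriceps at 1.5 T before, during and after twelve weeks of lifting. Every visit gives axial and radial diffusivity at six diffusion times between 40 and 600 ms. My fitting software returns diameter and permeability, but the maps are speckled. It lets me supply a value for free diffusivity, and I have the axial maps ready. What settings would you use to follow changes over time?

The value you supply matters most, and axial diffusivity is probably too high. The permeable barrier model explains the excess as extra restriction, lowering diameter and raising permeability. A few tenths of a µm²/ms can cost tens of micrometers, even with the membrane time τ constrained. Guessing low can be worse, so calibrate it.

1. Average radial diffusivity over a large quadriceps region at each diffusion time. Fit free diffusivity D0, τ and membrane density ζ freely.
2. Divide D0 by mean axial diffusivity above 50 ms. Expect roughly 0.9, though that figure rests on one scanner.
3. Set D0 to your cohort's ratio times each scan's axial mean.
4. Restrict τ around your regional values. Healthy legs suit 350–750 ms.
5. For each voxel, take the median best match from 100 random dictionaries of 1,000 curves, with ζ from 0.1 to 3 and independent noise matching yours.

Follow diameter, 2√(D0·τ)/ζ, across visits, and see whether changes survive shifting D0 by ±10%. Compare histograms with random draws, since those look believable too. Don't attribute permeability changes to training, because they largely follow D0 and your τ limits.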